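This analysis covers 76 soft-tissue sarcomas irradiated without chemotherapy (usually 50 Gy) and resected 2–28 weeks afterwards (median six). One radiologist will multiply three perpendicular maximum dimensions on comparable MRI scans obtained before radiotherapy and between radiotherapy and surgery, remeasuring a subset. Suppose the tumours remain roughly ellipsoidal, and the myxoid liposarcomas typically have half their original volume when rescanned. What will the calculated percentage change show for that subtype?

I'll start with what the radiologist's product represents. An ellipsoid's volume is π/6 times its three perpendicular diameters, so multiplying the diameters alone gives the enclosing box, about 1.9 times the true volume. That would matter if I reported cubic centimetres, but the same factor appears in both scans and cancels in a percentage change. It cancels even if one axis shrinks more than the others. To distort the result substantially, the tumours would have to become much more or less irregular, and here they remain roughly ellipsoidal.

Next I wonder about timing. Surgery falls anywhere from 2 to 28 weeks after radiotherapy, so the second scans probably catch tumours at different stages of swelling, shrinkage or regrowth. If the myxoid liposarcomas were systematically scanned later, that could exaggerate their response relative to other subtypes. Nothing given suggests such a pattern, though, and the halving is their actual size when rescanned. Timing may influence how they reached that size, but it cannot change the calculation for it.

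Could measurement error hide the change? Halving the volume evenly shortens each diameter by about 21%, so a 10 cm axis becomes about 7.9 cm. On comparable scans with one reader, I'd roughly expect errors of a few millimetres. Those would scatter individual values, but are well short of the 2 cm change in that example.

I therefore expect the calculated change for myxoid liposarcomas to be typically about −50%, taking the second product minus the first and dividing by the first. That is a faithful estimate of their volume reduction at the time of the second scan.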